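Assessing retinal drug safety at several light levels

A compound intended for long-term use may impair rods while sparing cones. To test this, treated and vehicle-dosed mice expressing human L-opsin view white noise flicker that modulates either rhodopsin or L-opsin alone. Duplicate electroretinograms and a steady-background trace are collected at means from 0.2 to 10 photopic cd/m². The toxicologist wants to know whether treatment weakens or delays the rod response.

Establish each waveform's polarity before measuring it. At roughly 2.5 to 10 cd/m², rhodopsin stimulation can produce an inverted cone-like response, almost as large as that driven through L-opsin. Its trough near 40 ms passes easily for a delayed rod N1, so a change in this signal could be misreported as rod toxicity.

Obtain impulse responses by cross-correlating the recordings, including the steady-background trace, with the modulated pigment's excitation. For each rhodopsin response that exceeds noise and repeats well, calculate Pearson's r against the dimmest rod response and against the negated L-opsin response at the same luminance. Retain the sign, since squaring conceals inversion.

Compare rod function between treatments only where the rod shape persists, with N1 near 32 ms, P1 near 60 ms and N2 at 105 to 140 ms. Measure both troughs from the mean of the first 6 ms, P1 from N1, and latencies from zero lag. Present inverted levels separately, as recorded.

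Findings differ among laboratories, so check whether and where reversal occurs in each treatment group.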